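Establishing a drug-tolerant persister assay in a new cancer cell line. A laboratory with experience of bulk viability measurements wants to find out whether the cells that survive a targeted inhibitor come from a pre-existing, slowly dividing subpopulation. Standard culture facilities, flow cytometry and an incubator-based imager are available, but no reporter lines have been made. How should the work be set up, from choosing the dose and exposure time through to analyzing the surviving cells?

I would film cells before and during treatment, so each survivor's division history is known. First run a 72-hour dose response and choose a concentration on the survival plateau, often 10 to 100 times the IC50, confirming target inhibition by western blot.

Seed sparsely and image every 20 to 30 minutes for three days before dosing, then through nine days of drug, refreshed every three days. Include vehicle wells and a death dye. Compare survival by prior division time across three experiments, starting with many thousands of cells because persisters are rare.

If tracking is impractical, label with CellTrace Violet, chase for five days, then sort and treat bright, dim and mock-sorted cells.

Finally, measure EdU incorporation in survivors, and rechallenge after two to four drug-free weeks. Restored sensitivity supports persistence rather than stable resistance.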